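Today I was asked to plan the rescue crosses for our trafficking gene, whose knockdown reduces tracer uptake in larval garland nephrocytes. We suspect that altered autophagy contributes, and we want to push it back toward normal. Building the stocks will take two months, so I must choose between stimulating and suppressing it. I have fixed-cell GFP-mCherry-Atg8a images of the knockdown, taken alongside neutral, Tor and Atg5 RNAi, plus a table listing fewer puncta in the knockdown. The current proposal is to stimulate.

The choice of rescue depends entirely on the sign of the autophagy change, and that table cannot give it to me. Nephrocytes probably clear this reporter so fast that active autophagy leaves dim cells without large vesicles to score. Fewer detected puncta could therefore mean excess autophagy, and we might spend two months pushing it further the wrong way. Nor can the red channel decide, given how unevenly mCherry behaves here.

I will go back to the raw images and ask how much GFP remains in the whole cell.

First, I need the records to show a common driver, rearing temperature, UAS copy number and imaging setup. If bright cells are clipped or faint ones vanish into background, I must reimage.

Next, I will outline cells in equivalent planes, skip thresholding, and subtract background from each mean GFP value. For every animal, I will average the three brightest representative cells and divide by the mean across neutral control animals. I will compare genotypes using those animal values, ideally five to ten per group.

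Before looking at our gene, I will check that Tor RNAi lands below one and Atg5 RNAi above it. The approach has modest support and has given mixed results elsewhere, so if those controls fail, these images will not decide the crosses.

If they pass and our knockdown is clearly below one, autophagy is probably elevated, and I will propose suppressing it with Atg5 co-knockdown, balancing UAS number in the comparison stock. That should also restore GFP. If it is clearly above one, autophagy is probably reduced, and stimulation makes sense. A value near one favors neither plan.

A difference in cell size or reporter synthesis could still fool me. Before we commit, I will cross in plain GFP as an expression check and send samples for electron microscopy to look for autophagic vesicles.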